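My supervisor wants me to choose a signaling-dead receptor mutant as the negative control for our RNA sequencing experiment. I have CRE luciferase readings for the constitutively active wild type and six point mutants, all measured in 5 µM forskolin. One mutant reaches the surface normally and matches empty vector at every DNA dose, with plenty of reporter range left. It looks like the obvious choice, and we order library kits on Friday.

That mutant might still drive Gs and Gi in balance, which would put an active control into every sequencing comparison. Spare reporter range doesn't exclude this.

Before choosing, I'll retest at roughly 0, 5 and 50 µM forskolin, dividing by identically treated vector in the same cells. Low background favors Gs, and high background favors Gi. At submaximal forskolin, I'll also use pertussis toxin to expose stimulation and Gαs/olf knockout to expose suppression. I'll accept the mutant only if it stays flat throughout with working controls, and even that covers only these two pathways.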